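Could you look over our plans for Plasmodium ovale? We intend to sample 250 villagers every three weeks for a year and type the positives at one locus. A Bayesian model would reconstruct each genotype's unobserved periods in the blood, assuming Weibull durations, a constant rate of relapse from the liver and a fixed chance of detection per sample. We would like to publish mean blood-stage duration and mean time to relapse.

Make room for a test on artificial data before you publish. In simulated Plasmodium vivax cohorts typed at one locus, this kind of model consistently underestimates both quantities. Whether that carries over to P. ovale is unsettled, but if it does, your infections would look too brief and your relapses too frequent.

1. Fit the field data to obtain mean duration d, Weibull shape k, detectability and the remaining rates.
2. Use those values to generate a few cohorts of 250 people seen every three weeks. Set the Weibull scale to d/Γ(1+1/k).
3. Generate a few more with d roughly tripled. These matter most, because they show whether you could recognise long infections if you had them.
4. Refit every cohort with your original priors, and compare duration and time to relapse with the values you supplied.

If both settings are recovered, publish the estimates and credible intervals normally. If large errors go both ways, call the affected quantity poorly identified and give no bound. If the refits fall short, publish your figures as probable lower bounds.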